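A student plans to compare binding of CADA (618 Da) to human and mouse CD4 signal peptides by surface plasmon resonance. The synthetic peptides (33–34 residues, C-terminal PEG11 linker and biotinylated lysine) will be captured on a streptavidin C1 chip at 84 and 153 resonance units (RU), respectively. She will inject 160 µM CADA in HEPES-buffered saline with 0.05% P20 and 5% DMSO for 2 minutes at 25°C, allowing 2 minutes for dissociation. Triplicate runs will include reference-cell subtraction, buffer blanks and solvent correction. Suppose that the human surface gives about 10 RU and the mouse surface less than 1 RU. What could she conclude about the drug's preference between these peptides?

I'll start with how much signal each surface could give. With linker and biotin, each peptide is roughly 4.5 kDa, so one-to-one binding predicts a maximum of about 84 × 618/4500, or 12 RU, for human and 21 RU for mouse. Ten RU is therefore plausible for human, while the mouse response represents under about 5% occupancy.

Could the mouse surface simply be inactive? Poor coupling doesn't fit, since it carries nearly twice as much peptide. To conceal equal affinity, over 90% would have to be inaccessible while the human peptide remained almost fully available. These short, related peptides share the same flexible tether and have no elaborate fold to lose, so I find that unlikely, although not strictly excluded.

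I also wonder about DMSO mismatch or hydrophobic sticking at 160 µM. Referencing and solvent correction address the former, and indiscriminate sticking should appear on the more heavily loaded, similarly hydrophobic mouse peptide too.

I think she can conclude that CADA binds preferentially to the human CD4 signal peptide under these conditions, with little or no detectable binding to mouse. One concentration gives neither a reliable dissociation constant nor a fold selectivity, and weak mouse binding remains possible, so quantifying the preference would need a concentration series.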